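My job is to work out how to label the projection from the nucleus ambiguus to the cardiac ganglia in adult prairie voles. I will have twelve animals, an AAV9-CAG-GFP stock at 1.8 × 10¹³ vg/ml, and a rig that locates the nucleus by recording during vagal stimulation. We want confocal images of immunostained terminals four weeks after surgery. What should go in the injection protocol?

Borrowed coordinates would be most people's worry in an unusual species, but the recordings will locate the target in each animal.

I am less comfortable about putting something beside the circuits for breathing and swallowing and then waiting a month. A good first week tells me that the operation was tolerated. Any harm that takes longer to appear will pass that test, and by the time it shows I may have dosed everyone.

In mice, AAV in this same ventrolateral part of the medulla can cause abrupt toxicity after two to three weeks. With the cause unknown, I can't say that voles will respond alike, but the vector, region and interval all match. If I inject twelve with neat stock, I could lose animals a week or two short of perfusion and have none left for another attempt.

I'll start from the mouse regimen that is reported to avoid the problem and still label cardiac axons. One microliter of stock in 9 µl of cold sterile PBS gives 1.8 × 10¹² vg/ml. I'll place 50 nl at each of three sites along the right nucleus, totaling 2.7 × 10⁸ vg, and wait five minutes before each withdrawal. Three voles will go first, for the entire four weeks, with humane endpoints written down and weight, breathing and activity logged daily. A late decline will mean a lower dose. The other nine will wait until I have healthy animals with visible terminals.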